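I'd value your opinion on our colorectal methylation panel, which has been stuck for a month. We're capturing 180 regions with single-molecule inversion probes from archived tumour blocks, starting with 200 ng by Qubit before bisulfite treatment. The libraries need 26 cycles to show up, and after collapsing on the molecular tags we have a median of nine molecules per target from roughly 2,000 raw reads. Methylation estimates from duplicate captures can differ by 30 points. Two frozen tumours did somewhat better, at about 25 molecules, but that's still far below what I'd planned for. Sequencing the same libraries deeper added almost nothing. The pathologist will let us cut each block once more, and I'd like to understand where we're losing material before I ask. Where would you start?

I'd start with the capture, using good DNA, and leave the blocks alone for now. Your 200 ng is about 60,000 genome copies, so even the frozen tumours return only 0.04%. Fixation seems to cost about threefold, and the larger loss is in a step they share. Nine molecules also explains the 30-point disagreements through sampling alone, and more sequencing only rereads them.

These are the suspects, likeliest first.

1. Capture may be inefficient. Try probe at your current concentration and at three and ten times that, with 16 to 24 hours of hybridisation, at your usual temperature and 5 °C lower, since converted arms are AT-rich. Confirm that the probes are phosphorylated and the arms match the converted strand. Use fresh ligase and buffer, and a non-displacing polymerase that reads through uracil. Many proofreading enzymes stall on it, so check that first. Also count reads with no insert between the arms. With Stoffel fragment and Ampligase, more dNTP can favour empty or chimeric circles, so if those are common, try 5 and 50 nM dNTPs with a 16-hour fill at 50 °C. Some protocols work well with much more, so run your current fill alongside and choose by insert fraction and unique molecules across targets.
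2. Conversion may be destroying most of the template. Compare a gentler kit or enzymatic conversion, elute in a small volume and capture all of it.
3. You may be carrying little of the capture into PCR. Amplifying a fifth discards four fifths of your molecules, so use it all across several reactions.
4. The block DNA may be too short, which Qubit won't reveal. Set input by qPCR, and keep the arms plus gap to about 100 to 120 bases.

To separate these, take cell line DNA, a frozen tumour and leftover block DNA. Measure amplifiable copies before and after conversion, using matched qPCR assays about as long as the probe footprint, then capture and count tags. Low starting copies implicate the blocks, a steep drop implicates conversion, and plenty of converted copies with few tags implicates capture or transfer. Check too that your pipeline collapses tags within each target and isn't merging distinct ones.

Ask for the recut once existing block DNA gives at least 100 molecules per target, which brings the standard error to five points or less. Request several 10 µm sections and an H&E for macrodissection. If two rounds of optimisation don't get close, switch to enzymatic conversion libraries with hybridisation capture, which tolerates short fragments better.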